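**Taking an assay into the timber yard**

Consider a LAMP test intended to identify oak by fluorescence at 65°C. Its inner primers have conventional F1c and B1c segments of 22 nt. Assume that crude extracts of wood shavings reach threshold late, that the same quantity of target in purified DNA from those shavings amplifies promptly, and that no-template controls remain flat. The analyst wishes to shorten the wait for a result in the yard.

The first task is to decide whether the delay belongs to the primers or to the sample. When a set is slow even on clean template, or tends to generate background, it is worth shortening both F1c and B1c from their 5′ ends in two-base steps. Stems of about 12-18 nt often outperform conventional ones.

Here, however, the same primers work promptly on an equal amount of purified target. The delay comes with the crude extract, so the ordinary remedy of better sample preparation applies. Oak is rich in tannins and other phenolic compounds that inhibit amplification. Trimming a primer removes none of them, and it would require revalidation of a set that already performs well.

The analyst should begin with fivefold and tenfold dilutions of the extract. Dilution also reduces the target, so a rapid silica cleanup or an extraction containing polyvinylpyrrolidone should be tried alongside. Adding equal amounts of oak DNA to each preparation and to water helps reveal any remaining inhibition. The analyst then adopts the simplest preparation that restores speed and reliable detection, and leaves the primers unchanged.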